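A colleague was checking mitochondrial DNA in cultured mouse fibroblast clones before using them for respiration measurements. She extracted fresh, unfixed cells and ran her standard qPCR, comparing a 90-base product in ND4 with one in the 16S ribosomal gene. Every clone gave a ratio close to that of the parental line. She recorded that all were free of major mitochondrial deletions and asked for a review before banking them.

Cover the whole mitochondrial circle with overlapping 1–2 kb amplicons before clearing these clones. Any deletion sparing both short sites leaves her ratio unchanged, so she has shown only that no ND4 loss was detected.

She should calibrate each amplicon separately, divide its count by a length-matched 16S reference, and compare each clone's smallest ratio with repeated intact controls. A single depleted segment warrants follow-up. Performance in mitochondria needs checking with a known deletion and sequencing. Rare deletions may remain hidden, as may small ones that spare primers and probe.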